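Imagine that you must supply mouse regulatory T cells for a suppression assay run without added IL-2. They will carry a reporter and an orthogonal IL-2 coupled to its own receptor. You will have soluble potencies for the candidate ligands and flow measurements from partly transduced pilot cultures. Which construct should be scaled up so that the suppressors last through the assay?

Start with what a pilot well contains. On day one of cytokine withdrawal, a fraction f of cells carries the reporter. By day five, survival and division multiply carriers by a and the others by b. The reporter fraction becomes fa / [fa + (1 − f)b]. Dividing by the day-one fraction gives

E = a / [fa + (1 − f)b].

Thus E exceeds one exactly when carriers outperform their neighbors.

Soluble potency cannot stand in for a. For one orthogonal IL-2 pair in these cells, the weak ligand gives the supportive fusion and the potent ligand the poor one, for reasons unknown. A single phospho-STAT5 reading cannot stand in either, since the poor fusion can raise it. Linkers also change performance, so measure E for weak and potent ligands across the same linkers.

Finally, E equals one whenever a equals b, whether both populations starve or both are fed. Phospho-STAT5 in untransduced cells distinguishes those cases. Scale up the construct with the greatest E and inactive neighbors, after confirming support by Bcl-2 staining and dye dilution.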